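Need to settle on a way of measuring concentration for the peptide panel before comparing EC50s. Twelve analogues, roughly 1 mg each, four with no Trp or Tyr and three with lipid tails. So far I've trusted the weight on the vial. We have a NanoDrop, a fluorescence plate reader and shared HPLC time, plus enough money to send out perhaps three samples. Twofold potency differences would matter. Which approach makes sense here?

I'd use HPLC peak area at 214 nm for all twelve, calibrated by sending three stocks for amino acid analysis. Vial weights include water and counterions, and errors at 1 mg could mimic a twofold difference.

Send one aromatic peptide, one without Trp or Tyr, and one lipidated. Correct each peak area using a sequence-calculated 214 nm extinction coefficient, since aromatic residues contribute heavily. Expect roughly 10 to 20% accuracy.

Cross-check the eight aromatic peptides at 280 nm on the NanoDrop. Its 205 nm method is a fallback if HPLC time runs short, provided the solvent is transparent there (DMSO isn't). Skip fluorescent assays, whose response varies with sequence.

Dissolve each whole vial and measure the stocks you'll actually assay. Hydrophobic analogues can remain partly particulate in water and seem less potent, so consider starting those in neat DMSO. This varies by peptide, so check by comparing peak areas before and after spinning. Use low-binding tubes, and run blanks after the lipidated analogues to catch carryover.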